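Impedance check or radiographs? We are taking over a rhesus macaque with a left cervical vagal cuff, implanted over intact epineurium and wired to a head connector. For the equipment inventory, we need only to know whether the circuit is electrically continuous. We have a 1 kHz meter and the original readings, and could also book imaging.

A cuff placed around an unopened bundle may hold more than was intended, and an electrical check can't identify its contents. That matters whenever a response is attributed to one nerve. In rhesus macaques, the sympathetic trunk can adjoin or merge with the vagus, and stimulating both can speed the heart, so physiological work requires separating them.

Your cuff may well contain both. But your question concerns only continuity, and a broken wire reads abnormally high whichever nerves lie between the contacts.

Use the meter, since radiographs can miss fine fractures. Compare with the original readings, allowing for some rise as tissue encapsulates the cuff, and record a far higher or open reading as a fault.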